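Ligand trapping is meant to time an enzyme's closure by catching each molecule as it shuts. In a mutant that transfers protons poorly, however, the reaction with the trap can become the bottleneck. Adding more trap cannot help, and closure appears slower than it is.

Fly geneticists gauge the regulator Yorkie by two of its products that oppose cell death. Overactive TOR signalling depresses both, possibly by promoting death, while Yorkie seems to work normally. In each field, a change downstream is credited to the event upstream.

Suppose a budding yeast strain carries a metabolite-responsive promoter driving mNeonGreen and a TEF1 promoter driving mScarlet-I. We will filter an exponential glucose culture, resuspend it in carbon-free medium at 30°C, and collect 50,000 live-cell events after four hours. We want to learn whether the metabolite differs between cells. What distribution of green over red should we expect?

The treatment can act downstream here as well, since a finished protein must still emit light. Emission corresponds to the trapping reaction or the persistence of Yorkie's products: impair it, and everything earlier seems reduced. Which colour suffers must be known from yeast itself. Glucose withdrawal sharply acidifies a fraction of cells, and mNeonGreen dims while mScarlet-I remains bright. Quenching is the probable cause, because their pKa values, usually quoted as similar, are reported in yeast as about 5.4 and 4.0. Expect a low-ratio population even with identical promoter activity throughout.

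To avoid calling these cells metabolically distinct on that evidence, rebuild the sensor with mScarlet-I and revalidate it. Divide red height by forward-scatter height in unbudded singlets. Add the pH probe pHluorin2, leaving out mNeonGreen, and compare the acidic and less acidic groups. Consider a metabolite explanation only for differences that survive in red over scatter.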